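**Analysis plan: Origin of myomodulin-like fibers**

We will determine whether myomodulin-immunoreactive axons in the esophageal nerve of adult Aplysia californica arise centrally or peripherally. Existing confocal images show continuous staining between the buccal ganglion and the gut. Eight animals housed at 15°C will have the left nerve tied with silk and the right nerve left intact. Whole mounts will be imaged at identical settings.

We will fix tissue 72 hours after surgery, because staining may be unaltered at 24 hours and erratic at 48. The primary outcome will be reduced staining along either segment relative to the right nerve. We will not require accumulation at the tie, since this prediction from transport speed can fail. Depletion on the ganglion side will indicate mostly peripheral somata, and depletion on the gut side will indicate mostly central somata. Because support for this interval comes from one peptide, unchanged nerves will count as inconclusive and prompt a longer wait.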